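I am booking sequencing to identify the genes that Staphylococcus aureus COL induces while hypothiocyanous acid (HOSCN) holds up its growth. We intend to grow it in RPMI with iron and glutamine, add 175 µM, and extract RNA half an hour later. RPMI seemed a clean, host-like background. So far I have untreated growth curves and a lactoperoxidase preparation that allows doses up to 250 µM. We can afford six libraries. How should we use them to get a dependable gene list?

Use three treated and three control libraries, but establish the growth arrest first, and start in LB. Your present design would probably sample cells that never paused.

RPMI contains little reduced thiol, so one would expect HOSCN to work well there. In practice, COL grows almost undisturbed at 250 µM in supplemented RPMI, while 135–250 µM in LB produces a recoverable delay of about one to two hours. RPMI probably requires at least double the dose, which your preparation is unlikely to deliver.

1. Prepare HOSCN on the day and remove the lactoperoxidase by filtration.
2. Quantify it by bleaching of 2-nitro-5-thiobenzoate. For a 1 cm path, molarity is ΔA412 × dilution factor / (2 × 14,150).
3. Bring three independent LB cultures to an OD540 of 0.5 and divide each. Always use this density, because the cells detoxify HOSCN.
4. Dose once with about 0, 95, 135, 175, or 250 µM. Balance volumes with buffer so dilution cannot mimic inhibition.
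5. Track OD for four hours and choose a delay that extends beyond your harvest. About 175 µM should suit sampling at 30 minutes.
6. Harvest treated and control cultures under those conditions. Verify that viable counts have not dropped below pretreatment counts, since a recovering curve can mask partial killing.
7. Check the HOSCN reductase gene *merA* before submitting samples. Look for roughly 30-fold induction by Northern blot, which corresponds to around 100-fold by RNA-seq.

If host-like conditions are essential, first apply your top dose to both media from a single batch. A delay confined to LB implicates the medium, while no delay anywhere calls for checking the stock. RPMI cultures might still change transcription without slowing, but that gene list would not describe arrested cells.

The medium difference is unexplained and supported only for COL up to 250 µM. Titrate again if you change strain, density, medium, or oxidant.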